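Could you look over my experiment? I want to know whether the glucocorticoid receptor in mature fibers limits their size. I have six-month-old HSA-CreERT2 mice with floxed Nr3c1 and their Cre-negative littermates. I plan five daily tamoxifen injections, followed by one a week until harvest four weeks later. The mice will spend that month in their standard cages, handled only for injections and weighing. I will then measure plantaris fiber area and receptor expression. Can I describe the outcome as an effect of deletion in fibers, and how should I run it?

Yes, and you can keep your schedule. Continued tamoxifen becomes a worry with this driver when overload, injury or a similar stimulus activates satellite cells. Their progeny turn on the skeletal actin promoter during differentiation and may be recombined too, so in those experiments dosing should end beforehand. Your mice are full-grown and simply living in their cages. Their satellite cells will be overwhelmingly quiescent, which is the condition under which the driver is fiber-specific.

1. Match the groups for sex and age, and choose their size from the smallest change in area you care about.
2. Give both genotypes the same five injections and weekly doses, so that effects of tamoxifen itself are shared. Add vehicle-treated Cre-positive mice if you have not yet tested your colony for leak.
3. Record body weight weekly, and harvest all groups at the same time of day and the same interval after the last injection.
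4. Weigh both plantaris muscles. Freeze one for sectioning and the other for DNA, RNA and protein.
5. Confirm recombination by PCR and receptor loss by immunoblot or staining. Expect some signal in homogenates, since other cell types retain the gene.
6. Stain mid-belly sections for laminin and measure fiber cross-sectional area while blinded to genotype. Use area as the primary outcome and weight as supporting information.
7. Calculate one mean per mouse, compare genotypes, and report the difference with its confidence interval.
8. Look over a routine histological section from each animal to confirm that the tissue is healthy and not regenerating.

Laboratories differ on how much specificity is lost in stimulated muscle, so test sorted myogenic cells yourself if you later add surgery. For this experiment you need no washout or extra dosing arm, and you can attribute a difference to deletion in fibers.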